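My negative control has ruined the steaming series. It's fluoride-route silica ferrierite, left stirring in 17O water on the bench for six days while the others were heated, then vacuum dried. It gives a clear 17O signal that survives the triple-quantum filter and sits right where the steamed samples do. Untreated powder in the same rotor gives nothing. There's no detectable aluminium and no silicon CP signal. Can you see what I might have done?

You probably did nothing wrong. Pure-silica zeolites, ferrierite included, exchange framework oxygen with liquid water within hours at room temperature, so six days of stirring should give a clear signal. The pores needn't fill. A little water enters, probably gathering at defects too sparse for silicon CP to see, and Si-O-Si bonds break and re-form. Mobile water wouldn't survive the triple-quantum filter, and your blank rules out rotor background.

Two other explanations are less likely. If the vacuum drying was warm, you may have briefly steamed the sample. Alternatively, steamed powder could have carried over on a shared spatula or mortar, although a strong signal would need a lot of it.

To check, make a fresh slurry with clean tools and measure it wet in a sealed insert after an hour, a day and a week, spinning slowly to limit heating. Use the triple-quantum filter, as the liquid will swamp a simple spectrum. A growing framework signal establishes exchange without drying. Also dry a portion exactly as before after only a minute's contact. If that is labelled, switch to freeze-drying. If neither shows label, repeat the original stirred control, since agitation increases exchange.

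Compare amounts using short-pulse spectra per milligram of dry powder, because Si-O-Si appears in the same place however it was labelled.

Your series is still usable, with this sample as its room-temperature liquid comparison and untreated powder as the negative control. Keep the labelled powders dry, since ordinary water takes label out the same way.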